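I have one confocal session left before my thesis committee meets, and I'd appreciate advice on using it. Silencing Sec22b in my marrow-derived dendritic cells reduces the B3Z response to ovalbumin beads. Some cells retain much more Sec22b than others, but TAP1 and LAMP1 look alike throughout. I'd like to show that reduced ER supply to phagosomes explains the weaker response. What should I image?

Spend the session on insulin-regulated aminopeptidase (IRAP) and syntaxin 6, each paired with Sec22b. The hairpin can strip away most storage endosomes bearing these markers without altering TAP1 or LAMP1. Removing IRAP is enough to accelerate phagosome maturation and blunt cross-presentation.

Record at least ten unsaturated planes, imaging controls identically. Exploit your patchy silencing by plotting each cell's marker means against its Sec22b. Preserved staining argues against this alternative. If both fade as Sec22b falls, present two possible explanations and propose an shRNA-resistant rescue, since this effect is known from only one hairpin.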